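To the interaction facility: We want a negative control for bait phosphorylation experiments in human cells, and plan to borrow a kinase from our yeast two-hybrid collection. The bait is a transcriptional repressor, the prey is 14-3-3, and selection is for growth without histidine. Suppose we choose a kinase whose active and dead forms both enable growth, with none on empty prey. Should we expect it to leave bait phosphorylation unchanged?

Reply: The usual worry would be that the reporter fires without any prey, but your empty-prey condition answers that.

Our concern is that you would be calling a function idle because an outcome survives its removal. Where two routes lead to one outcome, either can hide the loss of the other. Fungi lacking the sensor for the fungicide fludioxonil can still mount a stress response at very high doses, by an unknown route, although they need that sensor at low doses.

Since 14-3-3 binds many kinases, your dead enzyme would probably be supporting growth by linking prey to bait. The active enzyme might do that and phosphorylate the bait too. We therefore can't predict a flat result, and your negative control could turn out to be a positive.

Treat its phosphorylation status as undetermined. Express the repressor in human cells with active kinase, dead kinase or empty vector, checking that expression is comparable. Immunoprecipitate it and divide its phosphoprotein stain signal by total protein. Also measure capture on immobilized 14-3-3 relative to input. If the active form raises both above both controls, you have a candidate regulator and need another control. If it raises neither, write "not detected", since the stain can miss a single site.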